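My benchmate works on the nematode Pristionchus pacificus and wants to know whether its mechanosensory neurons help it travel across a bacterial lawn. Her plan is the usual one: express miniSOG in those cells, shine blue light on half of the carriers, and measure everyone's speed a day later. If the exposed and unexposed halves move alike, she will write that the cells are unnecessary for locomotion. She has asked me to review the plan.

Add transgene-free siblings and wild type, and compare the unexposed carriers with both before interpreting the ablation. In C. elegans, animals expressing miniSOG in touch neurons can crawl poorly even when kept dark. The finding rests on one strain, and results differ from lab to lab. Her Pristionchus line should be assumed neither healthy nor impaired until she has measured it.

As written, the plan shows only whether blue light makes carriers any slower. If they start out impaired, both halves could match even though the neurons matter. Noncarrier siblings reveal a defect that travels with the transgene, while wild type reveals one in the strain's background.

She should record age-matched hermaphrodites on food after the plates have settled, and account for plate effects. She should also illuminate some noncarriers to see what light does alone.

A usable line will have dark carriers as fast as both references. With that result and no effect of light alone, she can rely on her planned comparison. If the carriers lag behind either reference, she should change lines before writing that conclusion.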